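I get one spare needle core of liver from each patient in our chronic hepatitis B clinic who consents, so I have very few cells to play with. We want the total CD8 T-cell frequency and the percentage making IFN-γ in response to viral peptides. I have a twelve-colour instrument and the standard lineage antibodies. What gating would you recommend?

Keep CD14 out of your dump and record it separately. Liver CD8 T cells, especially hepatitis B-specific ones, can carry CD14 that seems to come from myeloid cells. Because they produce cytokines strongly, excluding them would depress both of your measurements by a patient-dependent amount.

Remove monocytes using lymphocyte scatter, strict singlets and CD3. Report all live CD8 T cells, followed by their CD14-positive and CD14-negative subsets. Different groups find quite different frequencies, so check yours on a small fresh portion of each core, since culture can increase CD14 acquisition.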